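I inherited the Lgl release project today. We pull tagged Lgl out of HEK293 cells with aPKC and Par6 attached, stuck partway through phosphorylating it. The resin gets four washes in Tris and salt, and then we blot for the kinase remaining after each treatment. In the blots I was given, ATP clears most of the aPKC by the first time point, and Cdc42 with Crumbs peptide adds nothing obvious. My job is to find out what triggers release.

Those four washes contained no nucleotide. A kinase that has just transferred phosphate holds ADP, and ours may have lost it down the sink. If Cdc42 and Crumbs help ADP leave, we have done their job for them. I am tempted to hunt for a washed-off partner, but refilling the pocket comes first.

I'll split the resin in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, and give half 10 µM ADP, loading until longer incubation no longer reduces ATP-only release. That ADP stays in. Each half then gets buffer, 100 µM ATP, regulators, or both. My regulator mix will be 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs peptide.

I'll sample over 15 minutes at 16 °C, since warmer, longer incubations can let regulators work without ATP, and plot aPKC per Lgl relative to time zero. I expect loaded complexes to need ATP and regulators together. Faster exchange would remain my inference until I measured ADP leaving.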